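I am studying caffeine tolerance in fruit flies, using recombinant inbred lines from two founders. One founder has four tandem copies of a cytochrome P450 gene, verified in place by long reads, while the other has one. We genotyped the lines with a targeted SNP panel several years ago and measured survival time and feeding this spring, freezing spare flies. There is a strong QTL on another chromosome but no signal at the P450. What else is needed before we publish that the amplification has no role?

You need the number of copies each line had this spring. Your SNPs record which founder contributed the region, yet the array could have contracted or expanded during crossing or stock keeping without altering them. Losses would make the two marker classes more alike and could conceal a real effect.

Run droplet digital PCR on the frozen flies from every assayed line, comparing the P450 with a single-copy autosomal reference. Display the results by founder haplotype. There is too little evidence to predict this array's stability, and if the lines retain founder counts, your scan holds for the average effect.

Then model each trait on measured copies, the strong QTL's genotype and their product. Give a dosage slope and confidence interval for each genotype, noting thinly represented combinations. Survival and feeding may respond in different backgrounds. Check for a plateau, repeat within the amplified founder's haplotype, and confirm in matched stocks that include a single-copy control in the responsive background.

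Until then, your paper can claim only that you detected no effect of founder haplotype.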